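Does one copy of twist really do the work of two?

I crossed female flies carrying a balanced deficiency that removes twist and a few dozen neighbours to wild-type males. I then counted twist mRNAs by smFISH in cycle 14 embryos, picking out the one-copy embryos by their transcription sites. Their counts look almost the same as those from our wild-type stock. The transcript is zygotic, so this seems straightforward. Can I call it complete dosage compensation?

Best answer: Not yet, because your groups also have different mothers. A female missing dozens of genes on one chromosome may make altered eggs that raise even zygotic expression, so partial compensation can look complete.

Cross deficiency males to your wild-type females, and repeat your original cross alongside. For each direction, divide the mean one-copy count by the wild-type mean to get R. The fraction compensated is 2R − 1. If the directions disagree, report both and trust the paternal one, whose mothers match the controls. Evidence for this effect is narrow, so let the two crosses show whether your deficiency has it.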